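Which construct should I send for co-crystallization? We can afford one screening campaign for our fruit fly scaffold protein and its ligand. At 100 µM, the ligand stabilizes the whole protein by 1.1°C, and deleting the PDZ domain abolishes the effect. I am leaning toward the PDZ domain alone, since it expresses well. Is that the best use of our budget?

Hold the order, because you may have no pocket to fill. Plain detergent can also add a degree or two that disappears with a domain. Melt each construct with 100 µM CHAPS beside ligand and vehicle, matching the solvent. Similar shifts mean your curves cannot justify that choice. This doesn't happen in everyone's hands, and detergents sometimes reduce Tm, so find out the direction and amount yourself. Pay for PDZ crystals once calorimetry or surface plasmon resonance shows saturable binding to that domain at a reasonable ligand-to-protein ratio.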